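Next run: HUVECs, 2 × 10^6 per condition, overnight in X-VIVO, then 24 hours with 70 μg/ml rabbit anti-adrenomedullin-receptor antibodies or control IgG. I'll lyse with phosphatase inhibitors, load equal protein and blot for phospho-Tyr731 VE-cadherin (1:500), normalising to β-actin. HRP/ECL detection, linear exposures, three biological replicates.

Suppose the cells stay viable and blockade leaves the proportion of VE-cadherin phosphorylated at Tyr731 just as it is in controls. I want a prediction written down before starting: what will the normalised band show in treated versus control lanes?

The normalised band reflects the fraction of VE-cadherin phosphorylated at Tyr731 multiplied by the amount of VE-cadherin per unit of actin. The first term is fixed by the supposition, so the prediction depends on whether blockade changes the second.

Such a change is conceivable. Adrenomedullin supports endothelial junctions, and blocking it for 24 hours could promote VE-cadherin internalisation and degradation. Equal protein loading would not correct for this, and a 30% loss of VE-cadherin would give a 30% weaker band with no change in fractional phosphorylation. However, loosening junctions often redistributes the protein without greatly depleting it, and a whole-cell lysate counts both junctional and internalised molecules. The cells remain viable, and both groups receive the same medium and IgG load. Nothing given points to a net loss large enough to stand out from blot variation, which is roughly 20%. A modest decrease is possible, but a clear one is the less likely outcome.

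The treatment antibody is another possible source of signal. Rabbit IgG carried into the lysate will be detected if an anti-rabbit secondary is used, and receptor-bound antibody may survive washing better than control IgG. On a properly reduced gel, though, its heavy chain runs near 50 kDa, far from VE-cadherin at about 130 kDa. It should not affect the phospho band, and needs only to be kept out of the actin measurement at 42 kDa.

The prediction to record is that the phospho-Tyr731/β-actin signal will be about the same in treated and control lanes, giving a ratio near 1, provided that VE-cadherin abundance holds steady. Probing the same lysates for total VE-cadherin would confirm that assumption and allow the result to be stated as a phosphorylated proportion.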